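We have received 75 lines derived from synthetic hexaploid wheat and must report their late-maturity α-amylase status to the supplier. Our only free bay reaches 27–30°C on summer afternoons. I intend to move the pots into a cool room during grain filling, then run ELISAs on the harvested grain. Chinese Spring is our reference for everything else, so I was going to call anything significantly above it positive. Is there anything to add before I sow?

Add Hartog and Janz, and base your calls on them, since they normally stay low after chilling. Chinese Spring has 7B (LMA-1) resistance and can produce the enzyme when shocked after warm growth, making susceptible lines look acceptable beside it. Findings elsewhere are mixed, so check its response in your bay.

Sow replicated shocked and unshocked sets of all three, plus susceptible tall and semi-dwarf checks. Chill the shocked controls exactly like the entries, from about 28 days after anthesis, and note the temperature drop. Use Chinese Spring only to show baseline and induction severity.

In each run, Hartog and Janz must remain near their unshocked values, with shocked susceptible checks clearly higher. If they do not, repeat it. Then set the cutoff at the mean plus three standard deviations of log optical density for shocked Hartog and Janz, and validate that convention locally.

Retest tall lines that just fail. Because summer shocks can reshuffle rankings, regrow lines failing only in summer without a shock, under 22–23°C days and 15°C nights, before reporting them.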